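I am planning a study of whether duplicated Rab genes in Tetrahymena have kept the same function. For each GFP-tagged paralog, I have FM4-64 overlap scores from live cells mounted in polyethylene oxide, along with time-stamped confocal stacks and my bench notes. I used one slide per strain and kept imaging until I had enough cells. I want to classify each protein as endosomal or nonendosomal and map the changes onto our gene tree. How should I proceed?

Each score reflects wherever the dye was when you reached that cell. Early on, the internal signal is largely endosomal. As the slide ages, particularly in polyethylene oxide, more cells can contain apparent multivesicular phagosomes that concentrate FM4-64. A strain that took longer to image could therefore be misclassified, creating a false change of function on your tree.

First, rebuild the dataset from the dye stacks alone. Decide how many phagosome-sized, vesicle-containing bodies you will tolerate, and retain only cells with few or none. Keep GFP and strain names concealed while choosing. This matters more than the classification cutoff.

Next, threshold each channel and recompute its overlap in single planes as intensity within the shared area divided by intensity within its own mask. Where too few cells survive, reimage using several fresh mounts.

Then examine scores and exclusions against time since mounting, since only qualitative descriptions of this artifact exist. Report any strain that uniquely has the bodies from the outset, as that may be a true phenotype.

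Finally, assign classes using known endosomal and nonendosomal controls, and map them. Confirm disagreeing paralogs on new slides before claiming divergence.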